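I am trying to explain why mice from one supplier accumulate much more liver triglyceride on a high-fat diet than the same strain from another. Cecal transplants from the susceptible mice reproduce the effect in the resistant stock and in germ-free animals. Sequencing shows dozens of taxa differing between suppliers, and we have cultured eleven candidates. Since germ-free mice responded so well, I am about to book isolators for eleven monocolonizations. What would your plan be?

Every successful transfer so far contained a whole community. You therefore don't know whether either recipient can respond to one organism, which might need partners found only in the susceptible stock. Screen in that stock first.

1. Pilot vancomycin at 0.25 g/L in drinking water for two weeks. Sequencing should show candidates depleted and other residents surviving, and triglyceride must stay low through the full diet period after withdrawal.
2. End treatment, then gavage one isolate per group for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse. Start the diet afterward.
3. Give saline to untreated susceptible mice (U) and antibiotic-treated susceptible mice (B). Add a treated group receiving an unrelated commensal to test specificity.
4. Calculate restoration as (isolate − B) / (U − B).

Evidence for this design covers only one trait, so check that your pooled isolates restore liver fat too. Save the isolators for hits. A failure there suggests dependence on context and does not cancel the finding.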